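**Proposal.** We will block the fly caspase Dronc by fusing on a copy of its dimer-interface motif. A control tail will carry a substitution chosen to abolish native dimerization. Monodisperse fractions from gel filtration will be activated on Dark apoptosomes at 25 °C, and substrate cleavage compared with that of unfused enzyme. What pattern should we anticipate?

**Review.** Aggregated fusion protein is the obvious objection, but selecting monodisperse fractions answers it.

I am less comfortable with counting a minimally altered component as absent. Slight residual function can produce a full response in favourable surroundings. In brain circuit tracing, a supposedly silent receptor gene apparently leaks enough to admit tracer to the wrong neurons, which then pass for connected cells.

Here the remainder would be affinity, magnified by tethering beside an intact site. In caspase-9, a dimer-breaking substitution can leave such a tail fully inhibitory, probably for this reason. For Dronc this is only a suspicion, but both tails might inhibit, falsely suggesting fusion damage. Scaffold recruitment need not help, since whatever strengthens pairing may strengthen capping.

Make a scrambled tail the primary control, with identical linker and composition and the contact residues out of register. Compare all four proteins at equal concentrations on Dark. A specific block should show native-tail inhibition with the scramble matching unfused Dronc. Keep the point mutant as a negative control only if it matches unfused enzyme too.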